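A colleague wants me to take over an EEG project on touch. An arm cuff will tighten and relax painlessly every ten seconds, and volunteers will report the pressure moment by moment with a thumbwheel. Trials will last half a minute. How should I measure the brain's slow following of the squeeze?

Continuous rating can add harmonics with slowly cycling sounds, so I won't risk summing them for pressure. I'll add identical trials without the thumbwheel.

Repeating transients could contaminate even the fundamental. I'll analyze every trial as original − A + B, where A is its 0.5-second moving mean and B is A after a 2-second median filter and a Gaussian (1-second full width at half maximum).

My score will be mean log power at 0.1 Hz above the adjacent bins' average. I'll list thumbwheel-only harmonics separately, and score unrated trials if rating moves the fundamental.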